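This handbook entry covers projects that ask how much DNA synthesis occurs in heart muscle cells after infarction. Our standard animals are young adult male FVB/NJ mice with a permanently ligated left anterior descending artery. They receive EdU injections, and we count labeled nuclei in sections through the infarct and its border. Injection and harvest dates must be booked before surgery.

The cells being counted are adult cardiomyocytes, whose DNA synthesis peaks well after the early interstitial burst.

1. Inject 200 µg EdU intraperitoneally daily on days 12–15, and harvest on day 17. Each dose labels briefly, so first-week injections catch roughly a tenth as much or less.
2. Count thousands of cardiomyocyte nuclei per zone, because even peak labeling is only about 0.5% in the border and 2% in the infarct.
3. If you change the model, pilot staggered four-day windows across three weeks, because this timing rests on limited evidence.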